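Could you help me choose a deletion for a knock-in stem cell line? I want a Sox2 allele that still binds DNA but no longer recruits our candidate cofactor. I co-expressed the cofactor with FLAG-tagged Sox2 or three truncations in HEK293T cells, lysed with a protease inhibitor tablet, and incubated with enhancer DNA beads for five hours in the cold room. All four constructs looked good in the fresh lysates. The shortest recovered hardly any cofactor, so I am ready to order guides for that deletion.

The usual move is to pick the weakest binder, but that assumes each construct lasted all five hours. A truncation can be selectively degraded in cold lysate, and your tablet inhibits proteasomes poorly. Fresh inputs would miss this, so you could spend months deleting a dispensable region.

Before ordering, repeat the experiment with fresh MG-132 at 20 µg/mL, plus the tablet, in every lysate and binding buffer. Evidence for this dose is thin and comes from Oct4, so include a DMSO-only pilot. Blot whole reactions, beads included, for FLAG and cofactor at zero and five hours. Final signal divided by starting signal should be near one. Otherwise, shorten binding or adjust the inhibitors, because normalization cannot recover a vanished bait.

Check that your enhancer's site arrangement supports recruitment by full-length Sox2. Since constructs can alter cofactor abundance, calculate bound divided by input cofactor, subtract the same ratio for a cofactor-only control, and compare at similar Sox2 recovery.

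Order guides for a deletion that survives, binds DNA, and still recruits poorly.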